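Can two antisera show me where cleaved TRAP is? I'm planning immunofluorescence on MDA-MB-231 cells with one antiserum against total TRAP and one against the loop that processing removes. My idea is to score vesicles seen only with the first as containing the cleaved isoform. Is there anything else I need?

**Best answer:** You need cells whose reducing blot shows precursor but no detectable cleaved TRAP, such as mock-transfected MDA-MB-231. Those cells have vesicles that stain for total TRAP and are missed by the loop antiserum, so that pattern alone can't identify cleavage. Stain them alongside your samples with each antiserum, keeping settings matched. Make a provisional assignment only if the control is clearly stained and free of the mismatch. If it shows the mismatch, or you lack the control, report total-TRAP staining and name no isoform.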